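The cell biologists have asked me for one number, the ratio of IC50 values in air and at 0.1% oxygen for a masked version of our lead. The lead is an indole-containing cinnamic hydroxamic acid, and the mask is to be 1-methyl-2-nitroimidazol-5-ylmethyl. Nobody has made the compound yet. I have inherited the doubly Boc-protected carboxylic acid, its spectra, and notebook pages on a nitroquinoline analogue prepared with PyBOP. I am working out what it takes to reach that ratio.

There is no ratio without clean prodrug, and those notebook pages would send me the wrong way. They require the mask as an O-substituted hydroxylamine, and the nitroimidazole one is too unstable to plan around. I should put the mask onto a finished, still protected hydroxamic acid.

I will activate the acid with 1.5 equivalents of carbonyldiimidazole in dry THF for an hour, then give it 18 hours with 2 equivalents of hydroxylamine hydrochloride. The key step follows, using 1.05 equivalents of NaH in dry DMF (−5 °C, 20 minutes) and then 1.05 equivalents of chloromethyl nitroimidazole (to room temperature, 18 hours). That means alkylator precautions, a small flask and no heating, given the runaway hazard.

With both Boc groups on, I can hope for 70–85% O-alkylation, although the precedent is narrow and I will try a little first. After TFA and triisopropylsilane deprotection and preparative HPLC, I should budget for 20–30% overall.

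Carbon NMR must confirm the oxygen linkage. I also need an HPLC check for free lead, since traces would act in air and shrink the ratio.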